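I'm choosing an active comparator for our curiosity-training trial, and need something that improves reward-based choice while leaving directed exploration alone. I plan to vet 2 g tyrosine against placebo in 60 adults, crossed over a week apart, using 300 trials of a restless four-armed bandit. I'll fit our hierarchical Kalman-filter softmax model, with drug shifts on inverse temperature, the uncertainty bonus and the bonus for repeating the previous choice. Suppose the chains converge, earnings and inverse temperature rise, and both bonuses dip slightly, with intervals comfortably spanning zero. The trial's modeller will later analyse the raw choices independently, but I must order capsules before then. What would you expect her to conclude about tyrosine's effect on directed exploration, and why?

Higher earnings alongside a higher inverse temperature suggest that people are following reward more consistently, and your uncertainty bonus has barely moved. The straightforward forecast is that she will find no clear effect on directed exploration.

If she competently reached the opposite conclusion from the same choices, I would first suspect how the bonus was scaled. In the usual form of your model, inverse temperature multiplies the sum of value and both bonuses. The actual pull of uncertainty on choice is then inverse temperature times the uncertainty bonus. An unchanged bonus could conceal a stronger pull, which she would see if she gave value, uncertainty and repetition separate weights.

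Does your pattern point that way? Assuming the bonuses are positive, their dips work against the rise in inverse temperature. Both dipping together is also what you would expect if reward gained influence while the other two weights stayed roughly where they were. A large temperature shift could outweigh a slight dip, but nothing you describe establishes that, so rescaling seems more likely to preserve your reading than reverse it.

The other place she could depart from you is in how long stickiness lasts. Picture someone who picks one arm ten times, tries another once, and goes back out of habit. Your repetition bonus favours the arm just tried, so it cannot explain the return. Unless reward accounts for it, the model has to distort its other parameters, and a general preference for recently used arms will read as low appetite for uncertainty.

That bias cancels between sessions only if the habit is unchanged. Should tyrosine loosen it, people would appear more exploratory, concealing any true decline. Your slightly lower repetition bonus hints at loosening, and the uncertainty bonus slipped even so. This identifies a risk, but logic cannot establish the drug's real direction or size of effect.

I would lean towards her finding that tyrosine lowers both directed exploration and perseveration once the whole choice history is included, while still improving reward-based choice. The grounds are thin, so I hold that with limited confidence. Find out before buying capsules by fitting an exponentially decaying choice trace whose weight and update rate can each change under the drug, and judge the comparator on that model's exploration shift.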